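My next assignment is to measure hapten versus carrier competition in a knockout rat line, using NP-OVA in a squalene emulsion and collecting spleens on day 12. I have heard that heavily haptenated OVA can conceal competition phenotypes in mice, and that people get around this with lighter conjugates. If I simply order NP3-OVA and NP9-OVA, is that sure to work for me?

No, although it is the right place to begin. What I can rely on applies to mice on day 8 after immunization in alum. There, NP19-OVA squeezes OVA binders to below about 2% of germinal center B cells, NP9-OVA admits a good-sized OVA minority, and NP3-OVA hands OVA the lead. Germline Nr4a1 knockouts appear normal with the first and amplify the leading specificity with the other two.

I am changing species, adjuvant and timing together, so while I expect fewer haptens to help the carrier response, the crossover could fall at another density. Nor does a balanced response guarantee a phenotype. Even for Nr4a1, deletion confined to B cells produces a weaker skew with NP3 and none with NP9.

I need to see two well-filled gates after staining with NP-PE and OVA tetramers, with the NP:OVA ratio reversing between conjugates. I will try both preparations in a few wild-type rats, using my adjuvant and harvest day, and adjust the loading as needed before committing any knockouts.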